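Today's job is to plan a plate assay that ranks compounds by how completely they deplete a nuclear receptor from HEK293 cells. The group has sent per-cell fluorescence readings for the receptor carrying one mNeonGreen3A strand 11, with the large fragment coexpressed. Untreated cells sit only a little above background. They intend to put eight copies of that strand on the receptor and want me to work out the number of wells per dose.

Replicate numbers depend on the signal window, and eight unmodified copies will probably leave it narrow. This strand repeats poorly, apparently because hydrophobic residues in adjacent copies cling together and exclude the large fragment. That explanation comes from modeling, so I need to measure any fix.

First I'll shorten every repeat to residues 1–13, dropping the last aspartate and both terminal methionines but keeping the spacers. My candidates will end in one or two added aspartates, with either phenylalanine or tyrosine at position 12.

I'll compare them as eight-copy SUMO-domain fusions against the native array, because single tags can conceal the defect. I need a reference fluorophore on each tag transcript, a separately marked large-fragment plasmid in fourfold excess, and equal total DNA. The score is the median split-to-reference ratio in marker-positive cells, judged against single tags and intact protein too.

The winner must keep its emission spectrum and stay dispersed at high expression. Once it is on the receptor, I'll measure the window and the well-to-well scatter, and calculate replicates from those.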